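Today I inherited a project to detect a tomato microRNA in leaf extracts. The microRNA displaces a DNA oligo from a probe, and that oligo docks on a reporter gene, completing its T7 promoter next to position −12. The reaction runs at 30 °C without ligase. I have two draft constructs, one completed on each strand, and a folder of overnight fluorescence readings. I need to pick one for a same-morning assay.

My first impulse is to choose whichever was brighter overnight, but a slow reporter can reach the same ceiling as a fast one. Those readings cannot settle this.

What matters is where the docked oligo leaves its nick. I would instinctively protect the strand being copied, yet at −12 it is the non-template strand that needs to stay whole. Nicking it could roughly double our wait, while a template nick should cost little.

I will therefore take the draft whose non-template strand carries the docking arm, full promoter and reporter in one piece. I need to confirm that its template ends at −12 and that the displaced oligo fills the remaining positions while gripping the arm firmly.

Support for the exact ratio is slim, and I cannot assume it holds in leaf extract. I will activate both drafts with equimolar oligo and compare initial slopes using the same transcript, extract and polymerase lot, adding intact-promoter and no-oligo wells. If the other draft trails, that alone will be no reason to redo its annealing.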